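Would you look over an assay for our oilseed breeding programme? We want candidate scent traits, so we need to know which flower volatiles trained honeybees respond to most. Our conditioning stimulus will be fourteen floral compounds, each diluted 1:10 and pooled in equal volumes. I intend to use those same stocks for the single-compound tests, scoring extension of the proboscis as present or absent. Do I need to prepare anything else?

Your existing stocks will do. I would ask for weaker ones if you were training on something like a 10:1:1 mix of limonene, myrcene and β-pinene. There, late tests at training strength give blend-like responses to everything, and it takes an opening round at 1:1000 to see the leading compound's edge. You are pooling fourteen floral compounds evenly at 1:10, and such blends yield a spread of strong and weak responses without further dilution.

Condition about 30 bees, using three trials at ten-minute intervals and a fourth the following morning. Each trial should last 6 seconds, with 1 M sucrose offered for the final 3. Then present the compounds singly, unrewarded and in random order, separating them with briefly rewarded blend trials.

Analyse the bees that respond to the blend throughout, setting each compound against it with McNemar's test at 0.05/14. Run the assay from your 1:10 stocks, and pass the breeders those compounds that approach the blend and stand above the rest.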